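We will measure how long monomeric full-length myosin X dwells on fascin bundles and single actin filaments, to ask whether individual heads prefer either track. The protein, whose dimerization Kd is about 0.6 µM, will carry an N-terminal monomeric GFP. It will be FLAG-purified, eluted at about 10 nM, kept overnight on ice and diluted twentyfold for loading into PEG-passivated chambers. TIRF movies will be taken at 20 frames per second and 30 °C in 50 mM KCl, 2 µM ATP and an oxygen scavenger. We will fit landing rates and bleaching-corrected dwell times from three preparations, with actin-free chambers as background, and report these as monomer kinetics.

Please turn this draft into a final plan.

Dimers are unlikely to distort these measurements. With a Kd of 0.6 µM, about 3% of the protein would be dimeric at 10 nM and under 0.2% after dilution, and any pairs formed on the FLAG resin have the night to separate. Sparse landings on a bundle should seldom bring two molecules together. ATP depletion also seems unlikely with so few heads engaged, while 2 µM ATP should prolong attachment enough to span several frames.

The greater risk lies in what happens to such dilute protein before it reaches the microscope. At 10 nM you have only a few micrograms per millilitre, and the draft mentions no carrier. Tube walls and pipette tips could take a large share overnight and during dilution, and PEG protects only the final chamber. Landing rates normalized to the nominal concentration would then be too low and would vary between preparations.

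The molecules that remain in solution may also change. Each heavy chain has three IQ motifs whose light chains are bound noncovalently, and with essentially no free calmodulin, any that leave are unlikely to be replaced. The same dilution and waiting that favour monomers could therefore expose the neck, leaving sticky, aggregated or abnormally regulated motors with perfectly good GFP. I am unsure how much would dissociate on ice, but all three preparations would share the defect, and actin-free chambers would not reveal altered actin binding. Folding of the tail onto the head may reduce landings too, although that is a real property of the full-length monomer and applies to both tracks.

Include about 5 µM calmodulin in the elution, storage, dilution and imaging buffers, and add 0.5 mg/mL BSA as a carrier as soon as the eluate has been sampled for concentration. The imaging conditions, background chambers and fitting can stay as drafted.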